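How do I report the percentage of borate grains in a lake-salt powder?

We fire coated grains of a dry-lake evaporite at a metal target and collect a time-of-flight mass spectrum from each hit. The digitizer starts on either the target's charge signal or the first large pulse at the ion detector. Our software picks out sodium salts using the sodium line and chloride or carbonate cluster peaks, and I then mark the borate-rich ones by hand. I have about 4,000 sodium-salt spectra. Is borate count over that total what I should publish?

A recording started by an arriving ion lacks that ion and everything lighter. In sodium salts the trigger will often be Na⁺, so some of your spectra have probably lost a line your software relies on. Chloride and carbonate grains can get through on their clusters. If borate grains cannot, they are being discarded before you see them, however clear their heavier peaks are.

Establish first whether that happens on your instrument. Take spectra started by the target charge, delete everything up to and including Na⁺, and run them through the software again. If all the subtypes are recognized equally well with and without the early lines, your planned fraction is fine. If borate drops out, continue as follows.

1. Assign each spectrum its start mode from the acquisition log, or from whether its early lines are present. Count each subtype in each mode.

2. Work out the fraction f of sodium-salt spectra started by the target charge. When all k borate spectra are of that kind, f^k is the probability of a coincidence. When most are, calculate the binomial tail.

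3. Given a strong association, drop the ion-started spectra from both counts. Publish p = k/N for what remains, with standard error √[p(1−p)/N], or exact binomial limits if borate grains are few.

4. Recount within that subset for any comparison such as chloride to borate.

5. Quote the all-spectra percentage as a cautious low figure, and check that your interpretation holds there. If half your sodium-salt spectra are ion-started and borate is always missed in them, that figure will be about half the true one.

This reasoning comes from phosphate in Cassini ice-grain spectra, where support is slim and indirect, so your own cropping test matters. Also inspect rejected ion-started spectra for your borate pattern. Finally, the restricted percentage will be too high if borate grains set off the target trigger more easily than the other salts do.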